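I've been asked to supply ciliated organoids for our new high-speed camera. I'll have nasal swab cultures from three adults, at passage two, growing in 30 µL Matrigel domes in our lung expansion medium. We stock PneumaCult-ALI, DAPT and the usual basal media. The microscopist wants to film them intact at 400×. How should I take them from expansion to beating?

My first thought is to use the lung differentiation recipe too. But that would mean moving a method between tissues on the strength of both growing in one medium. Growth tells me nothing about whether they reach the same shape, and a recipe never mentions a requirement that its original material met unaided.

Here that requirement is probably a cavity. In Matrigel, cilia point inward. Lung organoids are already hollow, but swab-derived nasal ones can remain largely solid, and then finish differentiation with hardly any visible beating. I could hand over healthy spheres with nothing to film.

So I'll open the lumens before differentiating. About ten days after passage, I'll photograph the domes and call that day 0. They'll go into Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or inhibitors, so no DAPT yet. I'll refresh it on day 2. On day 4, I want to see more hollow organoids and wider lumens, and then I'll change to complete PneumaCult-ALI with 10 µM DAPT, fed every other day.

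Not every lab finds this necessary, so one dome per donor will be switched directly. I'll compare the beating fraction across all organoids, and book the camera for days 10–14.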